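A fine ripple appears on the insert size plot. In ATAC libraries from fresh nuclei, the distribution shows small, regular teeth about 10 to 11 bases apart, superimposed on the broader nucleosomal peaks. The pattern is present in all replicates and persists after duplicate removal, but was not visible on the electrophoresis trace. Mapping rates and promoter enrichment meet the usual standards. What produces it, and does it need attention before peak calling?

The ripple reflects the helical pitch of DNA, about 10.5 base pairs per turn. It is a normal feature of good ATAC libraries and needs no correction before peak calling.

Where DNA lies against a nucleosome or another bound protein, one face of the helix is shielded and the other is exposed. Tn5 reaches the exposed face more easily, so its insertion sites tend to be separated by whole turns. Each fragment comes from two insertions, which makes some lengths more common than their neighbours. The broad peaks, roughly 180 to 200 bases apart, reflect the spacing of whole nucleosomes.

Electrophoresis usually lacks the resolution to show such closely spaced teeth in a complex library, whereas paired-end alignment measures each insert to the base. When comparing the plots, remember that the trace includes about 130 bases of adapter. Persistence across replicates and after duplicate removal is also expected, because the pattern comes from many independent molecules.

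You can proceed with the usual filtering, keeping properly paired reads with mapping quality of at least 30 and removing mitochondrial reads, duplicates and blacklisted regions. For peaks based on whole fragments, run MACS2 or MACS3 with -f BAMPE --keep-dup all -q 0.05 and the appropriate genome size. For sharper peaks centred on insertion sites, convert both mates to individual BED records and use -f BED --nomodel --shift -75 --extsize 150 --keep-dup all. Choose one approach for all samples, and note that BAMPE mode does not apply that shift and extension.

If you go on to footprinting, offset plus-strand reads by +4 bases and minus-strand reads by -5, and correct for Tn5 sequence preference. TOBIAS does both internally, so give it the unshifted BAM to avoid applying the offset twice.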